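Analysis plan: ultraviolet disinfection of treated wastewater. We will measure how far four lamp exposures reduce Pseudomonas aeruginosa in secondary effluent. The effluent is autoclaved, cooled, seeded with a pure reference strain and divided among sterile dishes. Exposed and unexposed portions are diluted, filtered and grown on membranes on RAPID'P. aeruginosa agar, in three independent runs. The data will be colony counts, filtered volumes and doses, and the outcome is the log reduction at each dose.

The first decision is whether colonies need confirming before they are counted. They do when effluent carries its living background flora. In that case, purely blue or green colonies are mostly other species, most P. aeruginosa look brownish, and about a quarter of presumptive colonies fail when restreaked directly on the same agar, nearly all of them non-targets.

Our effluent is autoclaved before a single strain is added, so there are no other organisms to weed out. We will use ordinary direct counts without restreaking.

1. Filter an unseeded portion of the autoclaved effluent and a diluent blank in each run. Growth on either indicates contamination, and that run will be repeated.
2. Incubate all membranes at 41.5 °C for 21 ± 3 hours, keeping the timing and light exposure alike for treated portions and controls.
3. Select membranes with 10–80 colonies and count every colony. Differences in shade are no reason to exclude growth from a pure culture.
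4. Calculate the concentration as N = 100 × C/V per 100 mL, where C is the count and V is the volume of undiluted sample filtered, in millilitres.
5. Calculate the log reduction as log10(N0/N), where N0 is the concentration in the unexposed portion from the same run.
6. If even the largest volume yields fewer than ten colonies, flag the value as imprecise. If it yields none, substitute one colony and report the reduction as greater than the resulting value.
7. Plot log reduction against dose, showing each run along with the mean and standard deviation.

The report will describe the loss of this strain's ability to form colonies under these culture conditions. Injured cells may recover less well on selective agar, and autoclaving can alter the water, so we will state both as limits on applying the results to a working plant.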